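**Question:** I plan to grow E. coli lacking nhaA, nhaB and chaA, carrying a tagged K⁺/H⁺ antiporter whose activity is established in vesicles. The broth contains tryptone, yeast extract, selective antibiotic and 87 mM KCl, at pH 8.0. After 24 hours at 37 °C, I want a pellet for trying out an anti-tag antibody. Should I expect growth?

**Best answer:** Your culture has two possible ways of reaching the same endpoint, and wherever that holds, success can be credited to the wrong one. Here the cloned antiporter protects against alkali, but so does added potassium, probably through the host's remaining transporters. Even empty-vector cells grow in your broth. That is why a yes/no antiport test omits KCl and is read at 24 hours at pH 8.0, as pH 8.5 can stop real positives.

You, however, are drawing no conclusion about transport. You need cells, and they serve equally well for a blot whichever route kept them alive. Expect growth, keep the KCl, and harvest as planned.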